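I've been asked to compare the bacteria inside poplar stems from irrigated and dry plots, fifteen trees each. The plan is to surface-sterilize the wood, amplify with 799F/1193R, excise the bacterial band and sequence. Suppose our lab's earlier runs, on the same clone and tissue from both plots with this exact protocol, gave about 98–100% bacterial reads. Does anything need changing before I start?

A library like this comes from mixed DNA, since grinding wood releases chloroplast and mitochondrial genomes along with bacterial ones. Their rRNA genes can amplify with 16S primers, and in some tissues, such as tomato galls, they supply most of the reads despite selective primers and gel excision. Faced with that, I would put host-matched oligos with 3′ C3 spacers into the first PCR to block them. I'd also run unblocked partners, as the payoff isn't the same in every lab.

What decides it is the host share in a sequenced pilot, and our earlier runs amount to one. They cover my clone, tissue, plots and protocol, and leave at most about 2% of reads to recover. That fits poplar, where primers and size selection do the job. Even perfect blocking would add almost no depth, while costing me time in design and tuning.

I'll include the usual blank, filter out stray organelle reads during analysis, and process all thirty trees with the existing protocol.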